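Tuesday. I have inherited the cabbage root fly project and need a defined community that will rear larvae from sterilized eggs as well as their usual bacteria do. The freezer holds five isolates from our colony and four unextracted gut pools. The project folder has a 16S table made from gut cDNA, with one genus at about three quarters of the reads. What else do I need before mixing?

I need DNA profiles from those pools. That leading genus may simply be rich in ribosomes, and might not even rank first by cell number. Copying its RNA share could leave larvae surviving worse than germ-free ones, even with the right five strains.

I'll calculate each share as mean DNA abundance over the five members' sum, equalize viable densities, and pipette accordingly. Findings differ between labs and few recipes have been tested, so I'll trust mine only after comparing survival and weight with natural-community and germ-free dishes.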